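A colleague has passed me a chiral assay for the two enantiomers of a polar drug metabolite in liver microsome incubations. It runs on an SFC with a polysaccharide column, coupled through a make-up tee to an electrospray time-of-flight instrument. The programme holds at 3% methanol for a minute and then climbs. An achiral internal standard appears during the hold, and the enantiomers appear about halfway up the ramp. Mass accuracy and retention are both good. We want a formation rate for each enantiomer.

The standard is being sprayed out of 97% CO2, while the enantiomers arrive with plenty of methanol. With so little modifier the spray can pulse, make-up tee or not, and neither accurate masses nor repeatable retention would reveal it. An erratic standard would move both concentrations up and down together, which I could easily blame on the incubations.

That hold seems to exist only to retain the standard. I would rather drop it and open the gradient close to where the analytes need it.

I will keep the chiral column and scout to 50% modifier. After allowing for the gradient delay, I will note the composition that elutes the first enantiomer and set the start a few points beneath it. Should that composition be 22%, I will try 18%.

To judge the change, I need about six injections of spiked, quenched microsomes under each programme. I will calculate the relative standard deviation (RSD) of the standard's own area, both enantiomer areas and both ratios. With independent errors, RSD(ratio) ≈ √(RSD(enantiomer)² + RSD(standard)²), so the ratio cannot be steadier than its denominator. If only the early peak wanders, pulsing is likely, and a constant UV area would strengthen that reading.

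Two checks remain. The enantiomers must still be resolved, and if their separation depends on low modifier, raising the start is not an option. The standard must also clear the solvent front, which I doubt it will at 18%. If it fails there, or makes the ratios less precise than the uncorrected areas, I will replace it with something eluting alongside the pair. The isotope-labelled metabolite would be ideal, since the unlabelled form is in the samples.

This remedy rests on preliminary experience with one instrument. Our column and interface might not pulse at all, and the two sets of injections will tell me.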